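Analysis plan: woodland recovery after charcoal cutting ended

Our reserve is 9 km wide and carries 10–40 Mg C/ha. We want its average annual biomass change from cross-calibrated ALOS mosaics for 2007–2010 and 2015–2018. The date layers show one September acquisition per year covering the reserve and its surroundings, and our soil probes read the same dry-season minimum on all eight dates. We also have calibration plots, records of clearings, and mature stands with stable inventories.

Annual radar mosaics are assembled from satellite paths imaged on different days, so differences in wetness can appear as stripes of false change. Moisture regression may not remove them, probably partly because of the provider's adjustments. Where a map spans such paths, the remedy is to compare every early–late year pair, flag locally outlying path combinations and downweight the years involved.

Here, one acquisition covers the whole area each year, and the ground was equally dry every time. There are no joins within the reserve and no wet acquisition to downweight. Percentile screening would discard sound observations, so we will use ordinary period means.

1. Align the eight images and mask water, radar shadow and layover.
2. Convert HV backscatter to linear power, using power = 10^(dB/10).
3. Average the four early years with equal weights, and do the same for the four late years. Average each period's acquisition dates too.
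4. Fit the relationship between plot biomass and backscatter from matching years, and check it on withheld plots. Our stocks lie below the roughly 50–75 Mg C/ha at which the signal saturates.
5. Apply that relationship to both period means.
6. Calculate annual change as (late biomass − early biomass)/(years between mean dates), and average it over the reserve.
7. Estimate each period's standard error from variation among years in the stable stands. Propagate it together with biomass calibration and sensor cross-calibration errors, treating errors shared across pixels as shared.
8. Confirm that the stable stands show little change and that recorded clearings appear as losses. A common shift in the stable stands would prompt a review of the cross-calibration.

We will report the map and the reserve mean in Mg C/ha per year, with uncertainty, noting that period means can miss disturbances lasting only a year or two.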